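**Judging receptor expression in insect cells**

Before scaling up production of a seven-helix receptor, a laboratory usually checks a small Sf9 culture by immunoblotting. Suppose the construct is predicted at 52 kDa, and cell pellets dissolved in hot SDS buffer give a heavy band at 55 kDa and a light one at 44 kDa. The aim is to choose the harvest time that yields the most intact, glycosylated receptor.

Optimizing for the heavy band could mean measuring something made during sample preparation. Proteins rich in transmembrane helices can aggregate irreversibly as they denature, and lowering the heat to 65°C does not reliably prevent this. The product may be a crisp, dominant band roughly 25% above the monomer. Because unusual SDS binding can place even a glycosylated monomer below its calculated mass, the aggregate lands where mature receptor is expected.

Settle the assignment by dividing one harvest. Process half as before. Freeze-thaw the remainder with protease inhibitors and collect its membranes at 100,000 g for 30 minutes at 4°C. Solubilize them overnight at 4°C in buffered saline containing inhibitors and 1% dodecyl maltoside. Centrifuge again, mix the supernatant with reducing SDS sample buffer, and leave it overnight at room temperature. Blot both halves together.

If the signal lies mainly in the lower band after gentle handling and the upper band after harsh handling, treat the lower as the putative monomer and use gentle extracts to choose the harvest time. An upper band unaffected by preparation may be authentically modified. Verify that the chosen band is full length with antibodies against both ends.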